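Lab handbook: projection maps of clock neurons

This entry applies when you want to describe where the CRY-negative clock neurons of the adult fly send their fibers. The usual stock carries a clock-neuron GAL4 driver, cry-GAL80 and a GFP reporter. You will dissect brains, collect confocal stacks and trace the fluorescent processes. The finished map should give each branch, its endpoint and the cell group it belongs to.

Fibers glow wherever GAL4 stays active, and with some clock driver combinations that may include excluded cells: cry-GAL80 is known to leave CRY-positive groups labeled with one driver at least.

1. List all the parent driver's groups, since repression can be selective.
2. Image about ten brains each with and without GAL80, matching settings. Use one bright, non-stochastic reporter, because random labeling imitates repression.
3. Count cell bodies against anti-PER and anti-PDF, so that each group is cleared individually.
4. If unwanted cells persist, even dimly, their fibers could be mistaken for yours. Mark assignments provisional and confirm branches and endpoints with an independent, narrower driver.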